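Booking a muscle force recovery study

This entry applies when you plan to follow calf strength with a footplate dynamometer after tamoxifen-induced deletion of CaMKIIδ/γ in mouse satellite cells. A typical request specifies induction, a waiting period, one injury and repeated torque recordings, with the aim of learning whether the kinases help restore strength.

1. Book the sorter before the dynamometer. CaMKII can last three months after tamoxifen in quiescent satellite cells, so a first recovery curve might understate its contribution.
2. Sort cells from uninjured and once-regenerated legs of the same knockouts and of controls. Pairing shows whether protein falls with repair.
3. Measure protein and recombination immediately. Culture could itself weaken the protein signal.
4. Correct poor deletion or purity. Either may account for residual CaMKII.
5. Include identically treated Cre-negative floxed littermates and Cre-only mice. These control for treatment and Cre effects.
6. Before any reinjury, record torque and check protein, fiber size and Pax7-positive cells in a separate cohort. This reveals deficits carried over from the first repair.
7. Avoid assigning weakness to satellite cells alone. Regenerated fibers also contain knockout nuclei.
8. Choose the schedule from the protein result. Book one injury if resting cells lack CaMKII and fiber depletion is unnecessary. If it disappears only after regeneration, book a pilot comparing one injury with two, spaced eight weeks apart.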